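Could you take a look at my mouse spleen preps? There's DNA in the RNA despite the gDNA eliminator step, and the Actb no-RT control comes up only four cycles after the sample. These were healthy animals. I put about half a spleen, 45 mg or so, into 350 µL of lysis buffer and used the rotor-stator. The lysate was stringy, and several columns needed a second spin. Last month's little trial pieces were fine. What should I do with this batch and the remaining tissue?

You almost certainly overloaded the gDNA eliminator. Spleen is exceptionally rich in DNA, and 45 mg is several times what 350 µL can handle, hence the stringy lysate and slow columns. A four-cycle gap means roughly 6% of your Actb signal is DNA, and it could be much more for rarer transcripts.

This batch should be recoverable. Treat up to 5 µg in 50 µL with 1 µL of TURBO DNase for 30 minutes at 37°C, add another 1 µL and repeat, then clean up on a fresh RNA column. Try two samples first, checking integrity and aiming for a no-RT gap of at least ten cycles. Mouse Actb has processed pseudogenes, so intron-spanning primers won't necessarily protect you. Check the no-RT for your weakest target too, and include a water control to exclude reagent contamination.

For the remaining tissue, cut 5 to 10 mg on dry ice without letting it thaw, and homogenise in 600 µL of buffer with fresh beta-mercaptoethanol (10 µL per mL). Spin for 3 minutes at full speed, load the supernatant on the eliminator, and add an on-column DNase step. If a lysate is still stringy, dilute and rehomogenise it before loading.

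Re-extract any preps that stay contaminated or look degraded, ideally keeping one method across each comparison.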